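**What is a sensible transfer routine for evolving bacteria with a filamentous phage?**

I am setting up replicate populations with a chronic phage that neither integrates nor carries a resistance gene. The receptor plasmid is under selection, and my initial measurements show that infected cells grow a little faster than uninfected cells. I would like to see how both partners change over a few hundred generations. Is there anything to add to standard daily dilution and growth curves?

**Best answer:** Yes, you need a small supply of fresh hosts and a direct test for phage. A phage like yours can drop out of most replicates within weeks, even with a growth advantage and receptor selection. Imperfect inheritance is the likely reason, although host resistance has not been ruled out.

Each day, have an overnight culture of uninfected ancestor ready, started from the freezer in your usual medium. Dilute it a hundredfold. Give each new well 2 µl of that dilution, 2 µl of yesterday's whole culture and 196 µl of medium. If the undiluted cultures are similarly dense, newcomers make up about 1%. Controls get them too.

Nobody has established the minimum, so try a few fractions alongside zero. If you are specifically testing vertical transmission, skip the addition and run extra replicates to allow for losses.

Every fifth passage and at the end, spot cell-free filtrate from all wells onto soft agar containing susceptible ancestor, then run PCR on populations that test negative. Lines without detectable phage can remain fast growers, so your curves will not warn you.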